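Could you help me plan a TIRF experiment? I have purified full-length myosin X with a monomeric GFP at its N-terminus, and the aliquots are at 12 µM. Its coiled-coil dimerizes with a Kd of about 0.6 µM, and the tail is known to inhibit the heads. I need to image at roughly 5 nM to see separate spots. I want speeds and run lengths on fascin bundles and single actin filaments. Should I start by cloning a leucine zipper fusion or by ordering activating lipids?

Start with the protein you have, and dilute it only at the moment of loading. It should give enough runs without a zipper, lipid or cargo.

At equilibrium, total chain concentration C gives free monomer M = (Kd/4)(√(1 + 8C/Kd) − 1) and dimeric fraction 1 − M/C. That is under 2% at 5 nM, which looks hopeless. However, your stock is about 85% dimeric, and those dimers enter the chamber unless they separate first. Kd does not tell you how quickly that happens, and a lifetime calculated from a generic on-rate is too uncertain to cancel an experiment over. Tail inhibition is no reason to cancel either, since you only need an active minority.

1. Keep the stock at 12 µM, with no dilute working solution. Your tag is suitable because it is monomeric and far from the tail.
2. Attach the actin, block the chamber and find focus beforehand.
3. Dilute to 5 nM in motility buffer containing 50 mM KCl and 1 mM ATP, note the time, and load immediately. Make a new dilution for every chamber.
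4. Record at 30 °C and 5–10 frames per second for a few minutes. Expect runs of about three seconds, covering roughly 2 µm on bundles and just under 1 µm on single filaments. For steps, use about 2 µM ATP.
5. Count runs per actin length per minute in unbleached fields, and plot this against time since dilution to find your working window.
6. Load another sample that has stood diluted. Fewer runs would support carryover of dimers from the stock, which is the likely explanation but remains unproven.

If you later need a forced dimer, retain the complete antiparallel coiled-coil and put about twenty flexible residues before the zipper. Check its speed and steps against the full-length protein on both tracks, because a poor junction can cost half the speed or more on bundles.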